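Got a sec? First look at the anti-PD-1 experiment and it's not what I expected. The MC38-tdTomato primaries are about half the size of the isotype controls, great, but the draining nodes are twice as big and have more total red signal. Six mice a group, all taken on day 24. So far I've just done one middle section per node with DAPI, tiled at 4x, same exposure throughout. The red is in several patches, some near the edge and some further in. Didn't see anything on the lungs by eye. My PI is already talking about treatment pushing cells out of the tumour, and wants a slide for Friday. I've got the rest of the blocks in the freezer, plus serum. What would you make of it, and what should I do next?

My best bet is reactive nodes holding tumour-derived tdTomato. Effective anti-PD-1 commonly enlarges draining nodes, and follicular dendritic cells (FDCs) can retain tdTomato in follicles without any metastasis, probably as immune complexes. That could explain your patches, though it needs checking in MC38. More tissue, autofluorescence and macrophages carrying debris also add red. Real metastases are possible, especially near the edge, but follicles sit there too. One section at 4x can't distinguish these, and even metastases wouldn't show that treatment pushed cells out.

Before Friday, stain neighbouring sections for CD21/35 in far red and IgD in green, to mark FDCs and outline follicles, and others for CD45 and CD68. Image the patches at 40x, ideally by confocal. Exclude lacy red following CD21/35-bright networks and puncta inside CD68-positive cells. Count only intact, nucleated, tdTomato-filled cells lacking these markers. CD45 alone would mislead you, because FDCs are also CD45-negative, clustered and have large nuclei. Include primary tumour as a positive control, and a tumour-free node if available, though it can't reveal transferred tdTomato. Check an unstained section too, as autofluorescence usually appears in several channels.

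Next, section through all twelve nodes at about 150 µm intervals and score confirmed deposits blind, per mouse, with adjacent H&E. Report confirmed tumour and FDC-associated red separately, as fractions of node area. Before claiming any effect on spread, repeat with size-matched primaries and lung histology, since a fixed day confounds spread with growth. Keep the serum frozen, as even anti-tdTomato antibodies won't settle this.

For the slide, show tumour and node sizes for each mouse under "Anti-PD-1 reduces primary size and enlarges draining nodes", with the red signal labelled as identity under investigation.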